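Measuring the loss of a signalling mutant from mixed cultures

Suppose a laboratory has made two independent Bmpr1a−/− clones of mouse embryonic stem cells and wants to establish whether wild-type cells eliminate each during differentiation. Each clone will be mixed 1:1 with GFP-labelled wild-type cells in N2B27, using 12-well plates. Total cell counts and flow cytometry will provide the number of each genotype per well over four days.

The usual approach is to seed plenty of cells so that the genotypes compete intensely. Its flaw is that wild-type cells eliminate Bmpr1a−/− cells less effectively as density rises. A crowded assay can thus make a true loser appear to escape. Sparse seeding is the better starting point, and since laboratories differ in their results, the trend should be confirmed in the cells at hand.

1. Seed 40,000 cells of each genotype per well. This is a working density, although the optimum and lower limit remain unsettled.
2. Seed monocultures of each line at the same total, 80,000 cells per well.
3. Add cocultures and matching monocultures at 40,000, 160,000 and 320,000 total cells. Run every condition in triplicate.
4. Replace the N2B27 daily in all wells.
5. Count both genotypes on days three and four, since competition does not appear before day three.
6. Divide final mutant number by seeded mutant number to obtain fold expansion.
7. At each density, divide mutant expansion in coculture by that in monoculture. Values below one indicate elimination.

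The reason for the density effect is less certain. Proline represses ATF4, a stress-response factor that protects losers, and omitting proline prevents their elimination. Dense cultures may therefore shelter losers by consuming proline, but that link is not established. Crowded cells could instead release signals that support losers or delay differentiation. Lower seeding helps in either case, and the density series cannot distinguish between them. Do not supplement proline to force elimination, because an additional 0.5 mM kills cells even in wild-type monocultures.

Interpret each clone separately. When the ratio is near one at all densities, examine differentiation, the medium and a known loser before concluding that the clone escapes. When it stays low or falls with density, retain a density that works. When it rises, adopt a lower density at which the monocultures remain healthy.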